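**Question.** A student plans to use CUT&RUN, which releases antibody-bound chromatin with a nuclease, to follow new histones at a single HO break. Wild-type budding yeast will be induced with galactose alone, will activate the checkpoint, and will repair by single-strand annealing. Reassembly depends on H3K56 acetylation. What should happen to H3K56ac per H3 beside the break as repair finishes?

**Model answer.** The experiment measures a pool that has both a source and a drain. Such a pool need not grow when the source opens, provided that it drains fast enough. Thus a mutant can release extra protein from yeast prion aggregates without raising the soluble level, because the aggregates keep taking it back.

Here histone deposition is the source and deacetylation the drain. A mark can be essential on arrival and gone soon afterwards, so the student risks underestimating deposition or denying it altogether.

By ChIP, the ratio stays roughly flat despite checkpoint activation, probably because sirtuins rapidly deacetylate the incoming histones. CUT&RUN will probably agree, since changing the detection method cannot restore a mark already lost in the cell. To check, grow cultures with and without 25 mM nicotinamide, keeping this sirtuin inhibitor present before and throughout reassembly. Take closely spaced samples as repair product emerges. Treated cells should show a transient peak at the break, with nothing comparable at an uncut locus.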